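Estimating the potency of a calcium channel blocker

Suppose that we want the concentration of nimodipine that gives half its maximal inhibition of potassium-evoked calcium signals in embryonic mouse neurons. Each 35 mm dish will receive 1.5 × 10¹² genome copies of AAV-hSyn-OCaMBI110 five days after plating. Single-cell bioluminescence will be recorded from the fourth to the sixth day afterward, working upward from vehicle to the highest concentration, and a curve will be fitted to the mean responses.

A potency estimate assumes that lost responses reflect the drug. This schedule breaks that assumption. At this viral dose, Orange CaMBI 110 is extensively aggregated into fluorescent puncta by the fifth day, and punctate neurons are dim and unresponsive without any blocker. The highest concentrations would therefore fall on the least responsive cultures, exaggerating inhibition and distorting the fitted midpoint.

The remedy is to build the assay on BRIC, with 100 µM diphenylterazine as substrate. Under the same expression protocol it forms no puncta, and its responses exceed even those of diffuse Orange CaMBI 110 cells.

Where the original sensor must be kept, stagger the cultures so that every dish is recorded four days after transduction, with vehicle controls in each session. Classify cells by fluorescence before viewing any traces, remove the punctate ones, and state the fraction removed at each concentration. Discarding flat traces afterward is no substitute, since that would also discard truly inhibited cells. Record in 100 µM furimazine, stimulate with about 30 mM final potassium, and fit the curve to the diffuse cells alone.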